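A day after β-galactosidase is injected into a mouse's brain ventricles, staining for the enzyme mostly outlines blood vessels. Hippocampal neurons need about two days to stain, possibly because transport through tissue is slow. Next-day collection makes a successful delivery look like a failure.

Similarly, a signal that triggers embryo implantation can fail in mice with deficient uterine glands and weak progesterone responses. On the customary day the uterus is not yet ready, although it can respond a day later.

Both schedules come from faster systems, and both hide something that the slower system can do.

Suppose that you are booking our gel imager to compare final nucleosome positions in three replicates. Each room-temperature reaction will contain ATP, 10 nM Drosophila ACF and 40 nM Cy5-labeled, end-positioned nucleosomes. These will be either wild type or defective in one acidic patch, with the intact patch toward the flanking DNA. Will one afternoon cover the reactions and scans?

An afternoon allows for normal centering, but leaves no room for a slower step in the altered substrate. It corresponds to the next-day brain collection or the customary dosing day, and the late response is onward sliding toward the far DNA end. All three replicates could agree on apparently normal centering. Unlike the mice, your reactions need no postponed treatment, only longer observation.

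With less ACF than nucleosome, the centered intermediate gives way only overnight or over days, probably because equilibration is slow. Please book across five days. Sample each replicate at 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours. Reserve lanes for a full-duration no-ATP control and a 100 nM ACF reaction, with extra points at 15 and 30 seconds. Report an endpoint only if widely spaced late samples match each other and the 100 nM result. If the bands are still shifting, report only their direction.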